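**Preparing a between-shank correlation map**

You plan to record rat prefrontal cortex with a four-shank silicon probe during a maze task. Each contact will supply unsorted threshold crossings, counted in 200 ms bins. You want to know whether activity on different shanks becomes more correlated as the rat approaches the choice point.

**Risk.** Separate shanks may not yield separate events. In macaque V1, Utah electrodes hundreds of micrometres apart share many crossings within ±0.5 ms unless the voltages are whitened, and count correlations are broadly higher. Whitening removes most of these coincidences, leaving rates and waveforms intact on most channels. Carry-over to rat probes is unconfirmed, but whitening is the first thing to try.

**Check.** Compare between-shank ±0.5 ms coincidences with those after jittering times by a few milliseconds. Matching counts make this problem unlikely. An excess also calls for inspecting the reference, ground and contacts involved.

**Remedy.** High-pass the continuous signal at 300 Hz and subtract the across-channel median. From its covariance C = EΛEᵀ, build W = EΛ^(−1/2)Eᵀ, regularizing tiny eigenvalues. Mark 3σ events in the whitened signal, refit W on the unwhitened samples outside those events, and apply it throughout. Detect at 6σ and repeat the check.

**Storage.** Timestamps cannot be whitened, so for files containing nothing else, report correlations with and without coincident events. For upcoming sessions, save continuous voltage and whiten before detection.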